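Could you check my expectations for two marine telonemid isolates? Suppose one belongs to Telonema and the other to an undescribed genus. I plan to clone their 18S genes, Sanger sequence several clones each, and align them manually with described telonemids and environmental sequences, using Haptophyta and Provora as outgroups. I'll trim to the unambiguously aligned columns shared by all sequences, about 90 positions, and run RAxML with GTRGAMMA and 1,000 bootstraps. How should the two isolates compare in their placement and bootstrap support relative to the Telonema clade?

Let's put the amount of information on the board first. A full 18S gene has about 1,800 positions, and we are keeping 90, or 5%. If the genera differ by roughly 5%, we expect four or five differences in that window. Because we select the columns that align unambiguously even with the outgroups, we favour conserved sites and could easily have only zero to two. Those must also resolve all the other branches.

Now we set that against what bootstrapping needs. A branch backed by one uncontradicted site retains it in about 63% of resamples, and we need about three such sites to reach 95%. Most branches here will have none. Running 1,000 replicates only measures that weak support more precisely, while GTRGAMMA has too little variation to estimate its parameters well.

So we should expect neither isolate to be placed reliably. The Telonema clade may itself collapse, support will probably be mostly below 50–70%, and the new genus could appear inside it or even be identical over this window. To fix this, we should drop the short environmental fragments that probably restrict the overlap, or allow missing data, and retain roughly 1,500 or more positions. Short sequences can be placed on that tree afterwards. Only then would we expect one isolate within Telonema and the other outside it with meaningful support.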